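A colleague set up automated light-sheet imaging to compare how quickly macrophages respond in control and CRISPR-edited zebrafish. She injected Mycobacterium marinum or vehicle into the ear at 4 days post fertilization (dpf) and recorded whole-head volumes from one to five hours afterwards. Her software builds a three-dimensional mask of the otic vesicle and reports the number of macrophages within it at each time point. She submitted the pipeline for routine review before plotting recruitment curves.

Add a shell of surrounding tissue to the mask, and base the curves on the combined count. Macrophages at 4 dpf enter the vesicle less readily than at 3 dpf and congregate beside it. However accurate the segmentation, the current pipeline treats a cell that travels to the ear and stops outside as unrecruited, which can conceal differences between groups.

To size the shell, calculate macrophages per unit volume at successive distances from the mask in infected and vehicle-injected controls. End it where the densities become equal, and hold that thickness constant before processing the edited fish. Export interior, shell and combined counts for every frame. At each time point, subtract the mean vehicle count from the mean infected count within each genotype to allow for resident and wound-responsive cells.

Support for the age difference is qualitative, so overlay the shell on several movies and check that it contains the accumulating cells. Rerun with moderately thinner and thicker shells as well. The original mask remains appropriate for future experiments injected at 3 dpf.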